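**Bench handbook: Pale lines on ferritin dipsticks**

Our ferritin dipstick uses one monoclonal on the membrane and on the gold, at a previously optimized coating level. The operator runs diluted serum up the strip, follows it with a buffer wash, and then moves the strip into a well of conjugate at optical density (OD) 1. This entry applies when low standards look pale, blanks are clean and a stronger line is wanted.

Increase the conjugate as usual. A shared antibody can mask capture sites when detector meets antigen first, but here ferritin is captured before any gold arrives.

1. Run OD 1, 2, 4, 6 and 8 at one volume, so doses are comparable.
2. Include duplicate low standards and blanks, because extra gold can raise background.
3. Adopt the strongest setting with clean blanks. Confirm it on replicate dilutions, since results differ among labs.
4. Preserve the order of additions, because premixing would let detector compete with capture.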